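Anything that interferes with making a signal can appear to change the thing being measured.

Indomethacin inhibits a slow enzyme, but also dims the NADPH fluorescence used to follow it. With little slope left to measure, subtracting blanks can yield impossible activities, so the product must be measured directly.

Bafilomycin can nearly erase the usual stain for senescent cells, probably by disabling the lysosomal enzyme that develops the colour, although the cells still look senescent. One interference is optical and the other biological, but both reach the readout.

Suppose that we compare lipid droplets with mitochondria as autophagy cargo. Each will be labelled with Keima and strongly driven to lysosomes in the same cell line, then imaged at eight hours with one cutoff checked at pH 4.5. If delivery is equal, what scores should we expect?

The cargo enters the compartment responsible for reporting it, and a cargo that disturbs that compartment alters its own score.

| Case | Intervention | Signal requires |
|---|---|---|
| Enzyme | Indomethacin | Undimmed fluorescence |
| Senescence | Bafilomycin | Working enzyme |
| Droplets | Lipid loading | Acidic lysosomes |

Droplets will probably score lower, wrongly appearing to be poorer cargo.

Forced lipid delivery appears to weaken acidification, which a pH 4.5 check cannot detect. For each cargo, measure what fraction of LAMP1-enclosed objects passes the cutoff, and trust simple thresholding only if both fractions are high. Lipid loading may also provoke exocytosis, so measure surface LAMP1 and triglyceride in cells and serum-free medium after about six hours.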